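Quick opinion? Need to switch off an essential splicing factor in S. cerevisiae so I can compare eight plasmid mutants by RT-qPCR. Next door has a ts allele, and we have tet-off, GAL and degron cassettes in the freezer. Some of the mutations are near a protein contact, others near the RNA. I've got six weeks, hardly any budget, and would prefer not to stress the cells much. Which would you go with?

I'd go with the degron, assuming it's auxin-inducible and you have OsTIR1. It works within about an hour without changing temperature or carbon source, both of which disturb the ribosomal protein transcripts that dominate yeast splicing.

1. Spend the first two weeks tagging the endogenous gene and introducing TIR1. Meanwhile, make the mutants on a CEN plasmid with the native promoter and a small epitope tag, but no degron.
2. In week three, check that the strain grows and splices normally without auxin. Add 0.5 mM IAA in mid-log phase and sample at 0, 30, 60 and 120 minutes. Choose the earliest point with good depletion on a blot and clear pre-mRNA accumulation, and confirm that wild type rescues it.
3. In weeks four and five, run all eight mutants, wild type and empty vector, using three transformants each, with auxin or solvent. Blot the mutants too, so instability isn't mistaken for a contact defect. That leaves a week spare.
4. Measure unspliced and spliced RNA for three or four genes, such as ACT1, a ribosomal protein gene and one with nonconsensus splice sites, since RNA contact mutants may only affect weak introns. Use DNase, random primers, no-RT controls and an intronless reference such as ALG9.

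If the tagged strain is sick without auxin, try the other terminus, inducible TIR1, or TIR1(F74G) with 5-Ph-IAA.

Tet-off is my fallback, and my first choice if your degron is the heat-inducible kind. Doxycycline at 5 to 10 µg/mL is gentle and cheap, but depletion often takes 8 to 16 hours, allowing more secondary effects. Build it in parallel as insurance. I'd skip GAL because it adds overexpression and a sugar switch.

The ts allele is useful only for a rough preview. Heat could exaggerate your protein contact defects, and the inactivated protein may linger and outcompete weak binders for the partner, making them look worse still. If your factor self-associates, it could instead hide defects through mixed assemblies. These effects vary between proteins and may not apply to yours, so check both good and poor rescue in the depletion strain.

Spot everything on auxin plates before buying qPCR reagents. It costs almost nothing and shows which mutants are severe, though those that grow normally can still splice poorly.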